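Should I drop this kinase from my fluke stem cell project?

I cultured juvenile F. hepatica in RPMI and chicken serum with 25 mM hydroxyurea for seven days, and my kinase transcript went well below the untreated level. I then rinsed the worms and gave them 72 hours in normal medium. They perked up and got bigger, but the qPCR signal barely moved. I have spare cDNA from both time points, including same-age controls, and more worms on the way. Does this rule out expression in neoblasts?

Keep it, because that is the pattern a neoblast gene should give. Bigger worms do not show that division has restarted. At that dose and duration, expect only around a seventh of the normal number of EdU-positive nuclei, with little change three days later.

Start by running nanos and argonaute on your spare cDNA. For each gene and day, divide normalised expression in treated worms by that in same-age controls. If the kinase falls with those markers and stays down with them, advance it. A solo rebound would be more suggestive of growth or easing drug stress.

With the new worms, repeat the treatment, changing the drug daily, and pulse with EdU for the last 24 hours before each collection. This check matters because the published evidence is slim and the transcript response is inferred. If labelling returns, your kinase should too.

Only make rebound a requirement after finding a regimen where EdU labelling demonstrably recovers. Meanwhile, serum withdrawal offers a drug-free cross-check, and in situ co-localisation will test specificity.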